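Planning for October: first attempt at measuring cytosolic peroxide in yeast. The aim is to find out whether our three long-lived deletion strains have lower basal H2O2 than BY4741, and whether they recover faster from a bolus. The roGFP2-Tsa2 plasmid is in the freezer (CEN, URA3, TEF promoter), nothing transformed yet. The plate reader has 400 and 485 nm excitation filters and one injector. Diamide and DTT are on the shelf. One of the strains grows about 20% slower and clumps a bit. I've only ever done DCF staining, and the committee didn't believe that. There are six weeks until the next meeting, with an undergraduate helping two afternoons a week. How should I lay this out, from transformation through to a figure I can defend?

Use three transformants per strain on three separate days.

- In weeks 1 and 2, transform probe and empty vector, selecting without uracil.
- In week 3, pilot 10 to 500 µM peroxide and pick a nonsaturating dose that allows recovery.
- In weeks 4 and 5, harvest at matched exponential phase, disperse clumps and load equal biomass in pH 6 buffer. Read baseline, inject and follow for an hour at about 520 nm emission. Include buffer injections, since oxygen depletion can mimic recovery.
- In week 6, subtract empty-vector backgrounds and calculate fractional oxidation against each strain's 20 mM diamide and 100 mM DTT controls. Plot traces, baselines and recovery half-times, showing each day's mean.

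Have the undergraduate prepare cultures. Report probe oxidation, since it reflects reducing capacity as well as peroxide. The probe also consumes some peroxide and might affect strains unequally, so back any claim of faster clearance with Amplex Red on supernatants from empty-vector cells given the same bolus.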